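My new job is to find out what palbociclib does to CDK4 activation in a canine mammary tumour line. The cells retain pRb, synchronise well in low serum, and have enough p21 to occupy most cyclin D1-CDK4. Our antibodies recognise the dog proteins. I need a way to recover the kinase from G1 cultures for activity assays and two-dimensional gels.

Whichever partner I fish with will define the population I measure. Two populations that nearly coincide at baseline need not coincide once a drug has disturbed their assembly. Here, fishing with cyclin D1 might miss a change among p21-bound complexes, and I would wrongly call the line resistant.

In a human colon line, effective palbociclib treatment lowers T172 phosphorylation and activity in p21 precipitates but leaves both intact in cyclin D1 precipitates, probably because active CDK4 becomes p21-free. Whether dog cells follow suit needs checking.

I will set the dose by whole-lysate phospho-pRb relative to total pRb, then precipitate cyclin D1, cyclin D3 and p21 side by side, recording recovery, activity and phosphorylated fraction. If they diverge, I will deplete p21 and precipitate cyclin D1 from the supernatant, where the active kinase should remain if that explanation holds.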